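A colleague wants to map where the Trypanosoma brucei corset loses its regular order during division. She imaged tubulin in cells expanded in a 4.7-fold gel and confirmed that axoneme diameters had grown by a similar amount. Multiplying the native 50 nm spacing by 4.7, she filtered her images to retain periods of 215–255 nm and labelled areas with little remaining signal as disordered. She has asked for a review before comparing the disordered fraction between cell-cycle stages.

The filter needs resetting before those fractions can be interpreted. In such gels, corset microtubules typically lie about 300 nm apart, an apparent sixfold expansion. Her band excludes that period, so a perfectly regular corset could be labelled disordered. The axonemes offer no reassurance, because different structures in one cell can expand by different amounts.

She should choose about ten visibly ordered patches lying flat near the coverslip and average only the planes containing the corset. In each two-dimensional Fourier transform, she should search perpendicular to the microtubules across roughly 190–470 nm and record the dominant band, using period = 1/frequency. An inverse transform of that band should recover the stripes, while the remainder should largely lack them.

The new filter should be centred on her measured mean and cover the variation between patches. Roughly 240–380 nm is a sensible start, although that guidance rests on limited evidence from one protocol, so her own patches should decide. Once she has checked that it captures ordered corset at every stage, she can regenerate the maps and compare them.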